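## When stem cells leave their feeders

When you move pluripotent stem cells to a new culture system, an inhibitor that was essential may become dispensable. This is known for the WNT/tankyrase inhibitor IWR-1 in established, primed bovine embryonic stem cells. On mouse feeders, they lose OCT4 and SOX2 within four to five passages of its withdrawal. On vitronectin with FGF2 and Activin A, they can keep growing and retain both markers without it for that long. Assuming that the requirement carries over can therefore mislead you. Results differ between labs, however, so check your own line.

## What IWR-1 counters

Feeder-free cells given the WNT activator CHIR99021 at 3 µM lose both markers because they still respond to WNT activation, and IWR-1 prevents this loss. Mouse feeders secrete WNT ligands and probably supply a signal that the inhibitor counters. But going feeder-free also changes the substrate, adds Activin A and involves adaptation, any of which could explain the difference. Withdrawing IWR-1 side by side in otherwise matched cultures, with and without feeders, will settle whether feeders create the need for it, though not whether they act through WNT.

## Withdraw, then challenge

Copy the whole working system before varying its parts. Adapt cells to vitronectin in N2B27 with 1% low-fatty-acid bovine serum albumin, 20 ng/mL FGF2, 20 ng/mL Activin A and 2.5 µM IWR-1. Then grow them with and without IWR-1, each with and without 3 µM CHIR99021, for four to five passages. Compare growth and OCT4 and SOX2 staining.

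The pair without CHIR99021 tells you whether your culture needs IWR-1. In the pair with CHIR99021, expect marker loss only where IWR-1 is absent. If withdrawal alone leaves the markers intact, this pattern confirms that the cells respond to the activator and the inhibitor works.

## Where IWR-1 still belongs

Keep IWR-1 when deriving lines, on mouse feeders and in medium containing 3 µM CHIR99021. Leaving it in also works for long-term feeder-free expansion. Don't assume that short-term success without it carries over to prolonged culture or to other media, substrates, species or pluripotent states.

## Keep it or drop it

Retest the requirement when the culture environment changes. If withdrawal alone reduces growth or either marker, keep IWR-1. If the cultures match, you can omit it for that line, medium and period. Verify long-term stability, karyotype and differentiation capacity before dropping it permanently.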